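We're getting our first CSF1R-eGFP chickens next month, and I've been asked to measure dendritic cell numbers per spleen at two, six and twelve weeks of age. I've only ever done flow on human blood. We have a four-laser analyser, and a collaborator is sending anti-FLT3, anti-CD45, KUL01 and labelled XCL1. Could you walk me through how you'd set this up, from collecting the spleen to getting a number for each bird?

I'd use a spleen digest with counting beads, avoiding density gradients because their losses distort totals.

- Weigh the spleen, then mince all of it, or a weighed portion from older birds.
- Digest in 1 mg/mL collagenase D and 0.1 mg/mL DNase I for 30 minutes at 37°C. Add EDTA, strain and record the volume.
- Stain a measured aliquot cold with titrated reagents and viability dye (XCL1 also binds dead cells), then dilute and add beads without washing.
- Gate live CD45+ singlets, then FLT3-high XCL1-binding cells, confirming they're KUL01-negative. Don't gate on GFP first, as roughly a fifth of these conventional DCs can be GFP-negative or low. That share may vary with age, so record it for each bird.
- Multiply DC events per bead event by beads added, then scale to the whole spleen.

Unlike human blood, you'll have nucleated thrombocytes and lysis-resistant nucleated red cells, so scatter gates mislead. Practise on a spare bird, with FMOs and non-transgenic cells, then aim for at least six per age.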